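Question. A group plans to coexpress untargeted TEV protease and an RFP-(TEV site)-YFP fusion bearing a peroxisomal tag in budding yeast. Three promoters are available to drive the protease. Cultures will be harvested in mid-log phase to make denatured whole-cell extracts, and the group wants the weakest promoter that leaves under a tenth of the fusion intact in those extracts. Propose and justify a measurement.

Model answer. The substrate moves between compartments while an enzyme acts on it. Where transport can carry bound partners along, the reaction may occur on either side of the membrane, and a bulk assay merges the two. Here the protease probably does follow the fusion into peroxisomes. Had the aim been to measure import speed, cleavage would mislead, and the location of the freed RFP would be needed to show which event came first.

The group, however, needs only the total left intact at harvest. A molecule cut inside a peroxisome counts just as much as one cut in the cytosol, so a whole-cell blot answers the question. Probe the extracts for RFP within the linear range, using a protease-free strain to identify the full-length band. Divide intact signal by intact plus cleaved, and choose the weakest promoter that reproducibly gives less than 0.1.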